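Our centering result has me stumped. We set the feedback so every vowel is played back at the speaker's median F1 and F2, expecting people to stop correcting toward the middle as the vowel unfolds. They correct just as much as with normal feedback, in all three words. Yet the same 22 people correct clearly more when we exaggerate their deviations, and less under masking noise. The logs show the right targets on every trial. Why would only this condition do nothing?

My best bet is that people still hear their deviations. Logs show only the intended targets. Natural deviations are small, so tracking and filtering errors can leave much of the spread in a clamp while barely affecting exaggeration. Late onset and bone conduction also let natural variation through.

Measure the headphone and microphone recordings offline, over each vowel's first 50 ms and at mid-vowel. For each speaker, divide mean heard distance from the median by mean produced distance, checking that normal feedback gives about 1. If substantial spread remains, people may be using it, so conclude only that this much reduction didn't detectably change centering. Then tune tracking per speaker, lower the onset threshold and remeasure. If it's gone, try insert earphones with low-level masking noise.

If heard deviation is negligible from early in the vowel, ordinary centering may depend little on hearing, reflecting somatosensory correction and regression to the mean, with masking changing loudness or duration instead. Check those, and rerun the analysis with time reversed, since artifactual centering appears in both directions.

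Also check the confidence interval for clamp minus normal. If it includes the masking effect, your null is inconclusive.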